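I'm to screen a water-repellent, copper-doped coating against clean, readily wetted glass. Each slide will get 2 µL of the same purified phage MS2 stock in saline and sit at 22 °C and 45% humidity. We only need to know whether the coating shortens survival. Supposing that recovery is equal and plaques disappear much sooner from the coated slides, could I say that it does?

Equal doses will be occupying unequal areas. That can produce a ranking by itself, because the more infectious units a deposit has per wetted area, the longer it stays detectable. A surface that makes drops bead can seem to preserve virus through geometry alone.

But which way would that push my result? The beads form on the coating, so the coating gets the denser deposit and the advantage in survival. For crowding to explain an earlier loss, the coated slides would need the sparser deposit. The effect may well be operating, but it could only be hiding some of the coating's action.

So yes, I could say that the coating shortens survival under these conditions. Nobody is asking by how much, and I'll go ahead with identical drops.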